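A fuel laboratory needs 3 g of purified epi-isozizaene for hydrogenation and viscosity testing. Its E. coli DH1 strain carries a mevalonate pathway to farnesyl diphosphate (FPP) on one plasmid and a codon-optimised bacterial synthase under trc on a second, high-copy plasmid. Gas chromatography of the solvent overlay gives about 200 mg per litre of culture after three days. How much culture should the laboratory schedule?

The usual approach divides the target mass by the present titre and recovery. That treats the titre as fixed, although too little synthase may be costing about two-thirds of it.

Consider where the number comes from:

Rate of FPP accumulation = supply − synthase rate − other consumption.

The synthase rate cannot exceed kcat × E, where E is the concentration of active enzyme. Under trc, E can remain too small despite optimised codons and many gene copies. FPP then accumulates and inhibits mevalonate kinase, slowing its own supply. Raising E therefore probably helps both ends of the pathway, so settle expression before volume.

1. Place the synthase alone under T7 on a higher-copy ColE1-type plasmid.
2. Move to DH1(DE3), because plain DH1 lacks T7 RNA polymerase. Keep the upstream pathway under lacUV5 on a medium-copy p15A plasmid.
3. Build a trc control with that same host and upstream plasmid, and try both at several IPTG levels.
4. Fill flasks one-quarter full with Terrific Broth containing 4% glycerol, add one-fifth volume of nonane, and grow at 30°C for 72 hours after induction. These conditions are workable, though not necessarily optimal.
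5. Sample at 24, 48 and 72 hours. Titre equals overlay concentration × overlay volume ÷ aqueous volume, allowing for evaporation.
6. Dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes. Record the fraction recovered.
7. Calculate culture volume as target mass ÷ (titre × recovery).

If recovery were 60%, the present strain would need 3,000 ÷ (200 × 0.6) = 25 litres. Tripling the titre, which is plausible for this bacterial enzyme, would cut that to a little over 8 litres. The evidence covers few synthases, and some gain much less, so book the shakers using your own pilot figure.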